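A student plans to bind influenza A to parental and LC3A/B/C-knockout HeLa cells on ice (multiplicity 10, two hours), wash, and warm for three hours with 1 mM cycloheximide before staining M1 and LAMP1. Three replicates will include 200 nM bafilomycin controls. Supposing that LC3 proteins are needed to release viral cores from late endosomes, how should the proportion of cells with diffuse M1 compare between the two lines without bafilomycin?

The obvious expectation is that fewer knockout cells will show diffuse M1. Cycloheximide prevents new M1 synthesis, so diffuse staining represents incoming cores that have escaped and come apart. If release needs LC3, M1 should stay in puncta, many of them overlapping LAMP1.

A general failure of endosomal acidification in the knockout would also trap virus, as bafilomycin does. However, acidification is driven by the V-ATPase, which does not need LC3 to pump protons, and these cells retain their GABARAP proteins, so a major failure is unlikely. Any such defect would also lower diffuse M1 further. It would bear on the mechanism of the block, but it could not reverse the comparison when the requirement for LC3 is already assumed.

The expectation therefore holds. The proportion of cells with diffuse M1 should be clearly lower in the knockout than in the parental line, approaching the bafilomycin baseline if the requirement is nearly absolute and lying between the two if some cores escape without LC3.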